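More donors should mean more edited cells, or so a microbiologist delivering a plasmid by mating would expect. However, standard delivery plasmids lack the gene that shields a recipient from further mating. With donors in large surplus, recipients are engaged again and again and can die, so the yield drops.

A modeller making graphene ribbons from hydrocarbons meets a similar limit. Loosening carbon–hydrogen bonds helps the molecules join, but loosening them too far bares the ribbon's edges, and it rolls up. The mechanisms differ, yet in both a disappointing result is improved by easing off.

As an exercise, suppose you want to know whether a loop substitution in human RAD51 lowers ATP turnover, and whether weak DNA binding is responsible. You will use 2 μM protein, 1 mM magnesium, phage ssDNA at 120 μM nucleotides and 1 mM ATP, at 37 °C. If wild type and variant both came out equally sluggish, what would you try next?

To solve this, look for an input that is already being pushed hard. Such an input may have crossed from helping to hindering, in which case adding more will not rescue anything.

DNA stands at 60 nucleotides per protomer, twenty times what the protein can cover. It matches the surplus donors and the loosened bonds, while turnover matches edited cells and ribbons. You might wrongly blame poor protein, or decide that the substitution does nothing.

The particular fact you need is that wild-type RAD51 hydrolyses ATP fastest near stoichiometric ssDNA and more slowly in excess. Shorter filaments are one possible explanation. A variant may decline less, so a nearly twofold gap can close.

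Your next step is to cut DNA to 6 μM nucleotides, three per protomer, within a series of 0, 2, 4, 6, 8, 12, 20 and 60 μM for each protein. If the variant peaks lower at the same dose and extra DNA cannot restore it, weak binding is unlikely to be responsible. If its peak moves toward more DNA, verify the protein concentrations, test binding independently and report both curves in full.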